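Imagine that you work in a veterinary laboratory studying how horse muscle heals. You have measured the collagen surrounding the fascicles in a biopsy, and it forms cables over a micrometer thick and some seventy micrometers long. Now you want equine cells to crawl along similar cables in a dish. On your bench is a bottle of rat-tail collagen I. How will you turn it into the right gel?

Many of you will say to gel it at 4 °C, but expect that to fall short. Crowd it instead. Use 8 kDa polyethylene glycol at about 200 mg/mL final, where its coils nominally occupy 100% of the volume. Give the neutralized mixture an hour at 37 °C, then wash the polymer out. Would bigger chains work better? At that same occupancy they actually yield shorter, thinner fibers, perhaps owing to viscosity, and no crowder gives the finest of all. This isn't broadly validated, so image your gel beside the biopsy.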